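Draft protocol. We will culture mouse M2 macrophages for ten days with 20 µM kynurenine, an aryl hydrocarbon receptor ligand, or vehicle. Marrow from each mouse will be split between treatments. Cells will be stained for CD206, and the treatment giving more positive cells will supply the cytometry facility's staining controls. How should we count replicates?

Comments. Variation between mice is manageable, since each supplies both treatments.

A metabolite left with cells for days can be turned into something else, which then does the work. Macrophages make quinolinate from kynurenine, and that product probably drives the slow CD206 rise. Crediting kynurenine's receptor would therefore require an enzyme block first.

You, however, only want cells that stain. Conversion may well occur, but the better recipe is the same whichever molecule acts, so the two arms are enough.

1. Treat each mouse as one replicate, averaging its wells.
2. Start with three mice, and use their paired differences to judge whether more are needed.
3. Choose the treatment that consistently gives more CD206-positive cells.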